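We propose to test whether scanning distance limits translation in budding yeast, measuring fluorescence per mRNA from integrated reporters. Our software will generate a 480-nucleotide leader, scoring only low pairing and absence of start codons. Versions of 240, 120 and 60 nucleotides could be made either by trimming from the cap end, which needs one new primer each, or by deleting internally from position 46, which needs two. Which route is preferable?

Faster decay of the longer transcripts is the obvious objection, but dividing by mRNA already allows for it. My concern is that shortening an optimized object changes its contents as well as its size. An optimizer uses whatever ingredients satisfy its score, regardless of what else they do, and each cut lowers their dose. Cutting from an end also gives every version a different end.

In this proposal, trimming gives each leader its own cap-proximal sequence, which may shift ribosome recruitment in either direction. Both routes also inherit the parent's composition. Selection against pairing can enrich short cytosine-rich motifs reported to repress initiation, and the longest leader would hold roughly eight times as many as the shortest. The curve would probably be too steep, making scanning appear more limiting than it is.

Take the internal deletions, which preserve the 45 or so nucleotides covered by the initiation complex, and keep the start context fixed too. But regenerate the parent first, with the repressive motifs excluded. The separate contributions of motifs and cap sequence are unresolved, so both need controlling. If you have no motif list, prohibit adjacent cytosines, which removes both suspects, although the shortcut is untested. Inspect each deletion junction for new motifs and start codons, and recalculate pairing over each complete mRNA. Should the decline greatly exceed twofold, replace suspect segments with others of equal length and measure again.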